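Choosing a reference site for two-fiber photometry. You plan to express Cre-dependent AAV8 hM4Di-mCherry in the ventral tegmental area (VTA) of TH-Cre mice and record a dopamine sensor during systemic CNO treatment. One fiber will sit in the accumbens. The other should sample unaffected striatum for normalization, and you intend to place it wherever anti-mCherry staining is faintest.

Problem: The reference may respond to CNO too. In this preparation, tagged receptor can stain a smaller striatal territory than unfused mCherry does. CNO inhibits firing at the cell bodies, so release could drop even where receptor is undetectable. Normalizing to that site could hide part of the accumbens effect.

Action: Map the axons with unfused mCherry, using several mice per construct and matching serotype, promoter, titer, injection and expression time. Process corresponding sections in one staining run, image them identically, and relate dorsal striatal label to VTA and nigral cell counts.

When cells and axons both match, the fusion map will serve. When the labeled populations differ, redo the map with a distinguishable cell filler co-expressed with the receptor. When matching populations give a wider mCherry field, regard all of it as potentially inhibited.

Pick a candidate site outside the resulting map, and record there with and without CNO, analyzing that channel separately. Keep it as the reference if release holds steady. If release falls, compare each site with its own vehicle session instead.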